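Protein designers graft binding motifs onto small scaffolds to make molecules that grip a chosen target. A design can withstand heat and still grip feebly, possibly because its folded helices are misaligned. Choosing by melting temperature can therefore favor the wrong candidate.

Ecologists meet a similar trap with stored algae. A quick fluorescence ratio can look healthy when no photosynthetic electron transport is measurable, because it never tests sustained work in the light. Both shortcuts verify a prerequisite and leave the task itself untried.

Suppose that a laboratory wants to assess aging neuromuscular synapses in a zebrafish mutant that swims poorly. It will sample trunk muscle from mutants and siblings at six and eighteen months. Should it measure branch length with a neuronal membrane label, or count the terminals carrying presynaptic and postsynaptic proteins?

Branch length is another prerequisite, and prerequisites can survive failures further along. Like the stable fold or the lingering fluorescence, an extensive nerve could make damaged junctions seem sound.

Fruit flies give reason to prefer the second option. In aging, flight-impaired mutants, nerves traced with the membrane stain anti-HRP often maintain or gain length, while the fraction of terminal swellings retaining the synaptic proteins Synapsin and dPak reliably drops. Fish need their own markers and their own check. The laboratory should find terminals by membrane label alone, score the percentage with vesicle proteins and opposing acetylcholine receptors, and see whether that percentage or length better follows swimming performance.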